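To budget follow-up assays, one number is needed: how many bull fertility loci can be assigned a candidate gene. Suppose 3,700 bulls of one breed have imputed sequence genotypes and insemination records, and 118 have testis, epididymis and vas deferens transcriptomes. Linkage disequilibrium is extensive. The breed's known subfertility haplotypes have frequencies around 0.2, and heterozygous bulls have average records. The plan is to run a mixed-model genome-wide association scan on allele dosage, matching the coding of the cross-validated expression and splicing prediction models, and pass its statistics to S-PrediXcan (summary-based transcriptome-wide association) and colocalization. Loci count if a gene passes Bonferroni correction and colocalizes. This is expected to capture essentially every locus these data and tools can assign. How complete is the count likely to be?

A locus enters the count only if it produces a strong fertility association and that association matches an expression or splicing signal. The 118 transcriptomes will miss weak regulatory effects, and some causal variants will alter protein sequence only, but these are limits of the data and do not contradict the claim. Extensive linkage disequilibrium may implicate several neighbouring genes, which matters less when counting loci.

If the plan captured everything assignable, it would yield a set of significant, colocalizing peaks. It would yield an equally convincing but shorter set if the scan were insensitive to one class of locus. Cross-validation cannot distinguish these outcomes, because it tests how genotype predicts expression, not how genotype affects fertility.

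The average records of heterozygous bulls point to such a class, since they indicate that the known haplotypes act recessively. At frequency q = 0.2, random mating gives about 148 affected homozygotes and 1,184 unaffected heterozygotes among 3,700 bulls. Dosage coding fits a straight line through these groups and captures only 2q/(1 + q), or one third, of the locus's variance. A locus with an expected z of 8 under recessive coding would therefore give about 4.6, below the usual genome-wide threshold and marginal for a gene-level Bonferroni test even before imperfect expression prediction weakens it. Very strong loci would survive, but moderate ones could drop out.

Those loci could still be assignable. An allele can change expression or splicing additively while fertility falls only with two copies, and the expression panel should contain about 38 heterozygotes and five homozygotes, enough to reveal a sizeable regulatory effect. The loss is therefore avoidable, although its size is unknown.

The planned count is likely to be an underestimate. Before budgeting, add a recessive scan and count the distinct loci assigned a gene under either model. Because S-PrediXcan's usual covariance assumes dosage statistics, assess the recessive peaks with the individual genotypes, testing predicted expression or splicing for a nonlinear effect on fertility and checking for a shared causal variant.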